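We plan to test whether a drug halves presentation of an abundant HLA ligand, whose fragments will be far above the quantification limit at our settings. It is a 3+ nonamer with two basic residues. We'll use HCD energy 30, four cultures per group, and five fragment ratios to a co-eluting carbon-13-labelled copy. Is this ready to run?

A default setting can distort a comparison when the things compared have different optima. Your ion does invite the thought, because its charge exceeds its count of Arg, Lys and His. Such precursors can peak in the mid-teens, even for the fifth strongest fragment, so 30 may well cost you signal.

However, you are comparing the peptide with its own isotopic copy. Both fragment alike, so any loss cancels in the ratio, in treated and control cultures equally. With ample signal to measure a halving, a better energy wouldn't change your answer. Keep 30, spike the same amount of standard into each sample, and compare the ratios as planned.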